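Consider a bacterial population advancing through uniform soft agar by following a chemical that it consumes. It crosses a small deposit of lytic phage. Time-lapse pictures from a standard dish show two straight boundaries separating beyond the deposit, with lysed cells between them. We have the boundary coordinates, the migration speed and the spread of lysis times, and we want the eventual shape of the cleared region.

Consumption creates the attractant gradient. Killing stops consumption, so attractant remains inside the sector. Drift follows the gradient and therefore gains an inward component. The flanks can thus reunite, confining a narrow infection that moves with them.

Because turning takes distance, follow the gap across a 24-cm plate for 48 hours, until its width plateaus and infection matches front speed.

Because steering differs from growth, model attractant and nutrient separately. Since L equal infection stages give a latency coefficient of variation CV = 1/√L, choose L ≈ 1/CV². Merged fields or one exponential stage miss the reunion.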